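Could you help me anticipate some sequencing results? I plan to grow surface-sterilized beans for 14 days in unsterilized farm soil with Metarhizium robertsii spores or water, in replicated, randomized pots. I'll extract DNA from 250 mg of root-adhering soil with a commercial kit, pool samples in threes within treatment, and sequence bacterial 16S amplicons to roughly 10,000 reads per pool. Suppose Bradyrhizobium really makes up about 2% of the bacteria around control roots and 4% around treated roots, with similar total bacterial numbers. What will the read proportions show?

Bradyrhizobium should make up roughly twice as large a share of the reads in treated pools as in controls. At 10,000 reads per pool, that is about 200 reads in controls and 400 with Metarhizium. The percentages may come out somewhat below 2% and 4%, because Bradyrhizobium carries fewer 16S gene copies than many soil bacteria, but that bias applies to both groups and largely preserves the ratio.

Your depth is ample. Random sampling of reads contributes a standard deviation of roughly 14 reads in a control pool and 20 in a treated one, against a difference of 200. Variation among pots will probably be larger, and pooling in threes will smooth it. Count each independent pool as one replicate.

Bradyrhizobium is a familiar contaminant of extraction kits and PCR reagents, so it is reasonable to ask whether those could supply the reads. That matters when samples contain very little bacterial DNA. Your 250 mg of root-adhering farm soil should hold roughly 100 million to a billion bacteria, so even 2% amounts to millions of Bradyrhizobium cells. Reagents typically contribute something like tens to thousands of 16S copies, and would add a similar trace to both groups. They could neither create nor hide this difference.

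With total bacterial numbers similar, the doubling in read share will reflect a real, roughly twofold enrichment around the treated roots.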